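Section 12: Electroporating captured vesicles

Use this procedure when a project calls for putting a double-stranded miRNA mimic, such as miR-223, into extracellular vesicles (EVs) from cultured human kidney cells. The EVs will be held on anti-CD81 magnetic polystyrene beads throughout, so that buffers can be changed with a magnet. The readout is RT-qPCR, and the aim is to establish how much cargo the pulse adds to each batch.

Do not count everything that survives cleanup as loaded. In this format, as established with HEK-293 EVs, mimic adsorbs to the coated beads and partly withstands washing and RNase A. RT-qPCR cannot distinguish it from vesicle cargo, so electroporation looks poorer than it is.

1. **Block before adding mimic.** Incubate the EV-beads in electroporation buffer with poly(A) carrier RNA, starting with 25 µg/mL for 5 minutes at room temperature. This is the essential addition, because it cuts background that further washing barely affects.

2. **Add mimic to 10 ng/µL and divide the sample.** Leave one portion unpulsed and take it through every other step. Blocking is partial, and this control shows what remains.

3. **Pulse the other portion.** The customary field is 1 kV/cm, or 200 V in a 0.2 cm cuvette. Try 3 kV/cm (600 V) alongside it. On limited evidence, the higher field gives more signal after this full procedure, although the gain could be RNase-resistant aggregates rather than encapsulated mimic.

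4. **Transfer into 5 mM EDTA and ice for 45 minutes.** Use the same timing for all portions so that they stay comparable.

5. **Digest accessible RNA.** Collect the beads magnetically, wash once with 200 µg/mL RNase A in TE, and rotate in fresh RNase solution for 20 minutes at room temperature. The block does not replace this step. Additional enzyme brings little benefit.

6. **For the clearest separation, freeze in the RNase solution at −20 °C for three days.** Unpulsed signal falls more than pulsed signal. About half of the endogenous U6 RNA is lost too, so always freeze the control with its partners.

7. **Extract RNA and measure mimic and U6.** Calculate ΔCt as mimic Ct minus U6 Ct to adjust for recovery. Enter loading in the batch record as fold over the matched control, 2^(ΔCt unpulsed − ΔCt pulsed).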